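Does an organism that dies in a simplified test also die in its usual surroundings? The detergent SDS strongly inactivates free hantavirus, yet without heat it can leave infected cells infectious, possibly because their viscous contents shield the virus.

Likewise, fruit flies raised without microbes can die on a dose of the solvent DMSO that ordinary flies tolerate, for unknown reasons. In both cases, stripping away what normally accompanies the organism exaggerates its vulnerability.

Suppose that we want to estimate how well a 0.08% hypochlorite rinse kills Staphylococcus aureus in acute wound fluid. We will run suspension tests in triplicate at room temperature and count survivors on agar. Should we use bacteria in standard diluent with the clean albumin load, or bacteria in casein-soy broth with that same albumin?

The first option also strips something away. Exudate surrounds these bacteria as cell contents surround the virus, and its protein fragments probably consume chlorine faster than albumin does. Expect the clean load to overstate killing by several logs against equally diluted exudate.

Composition matters more than total protein: the dirty load of albumin and erythrocytes can understate killing instead. Choose broth, which comes much closer on limited evidence.

1. Suspend bacteria in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2.
2. Mix one volume with one of 3 g/L albumin and hold for two minutes.
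3. Add eight volumes of rinse, giving 2 g/L peptone and 0.3 g/L albumin.
4. Neutralize samples at 1, 5 and 15 minutes.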